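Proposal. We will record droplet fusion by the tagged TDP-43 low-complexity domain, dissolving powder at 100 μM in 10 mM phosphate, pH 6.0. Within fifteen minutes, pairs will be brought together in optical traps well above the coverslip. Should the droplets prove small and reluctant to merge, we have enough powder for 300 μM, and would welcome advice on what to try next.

Review. Adhesion to glass is the usual worry when fusion fails, but these droplets will be held clear of it. I am more concerned that both the plan and its reserve use a lot of a self-associating material. The response of such materials can reverse at high doses. A plant extract, for instance, can damage cell membranes when dilute yet seem harmless when concentrated, possibly because its active constituents precipitate.

Here fusion is the effect that could disappear. Small droplets would suggest too little protein, and going higher would spend your powder while seeming to confirm that the domain cannot fuse.

In this buffer, 100 μM is already too much. Expect submicron droplets that stick, and at 200 μM a clearer sample, which is no sign of approaching saturation. Diluting from there enlarges the droplets and should increase cloudiness, although the reason is unsettled. Make your next step dilution to about 40 μM with the same buffer, and watch for several minutes. Then locate the narrow fusion window with fresh samples at 20, 40 and 80 μM, matched for pH and age.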